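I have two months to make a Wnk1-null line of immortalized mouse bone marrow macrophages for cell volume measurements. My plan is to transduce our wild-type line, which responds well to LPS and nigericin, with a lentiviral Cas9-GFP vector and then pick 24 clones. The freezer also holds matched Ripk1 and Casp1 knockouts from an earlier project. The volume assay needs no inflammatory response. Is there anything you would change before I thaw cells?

I would change the parent. Editing and cloning these macrophages does not recover Wnk1 nulls when the NLRP3 inflammasome is functional, and your nigericin response indicates that it is. You could spend both months collecting wild-type and heterozygous clones. The missing cells probably die by pyroptosis, though they may just fail to expand.

Removing NLRP3, ASC or caspase-1 lifts the barrier. Removing RIPK1 does not, so only one of your frozen knockouts will help.

Transduce the Casp1 knockout with Cas9 and guides against Wnk1 exon 1, sort the GFP-positive cells, and isolate single clones. Your 24 falls within the sensible range of 18 to 36, since about a fifth should be null. Sequence the target site in each clone, and confirm by immunoblot that the candidates have no WNK1.

For the volume measurements, compare them with control-guide clones from the same parent, so that both groups lack caspase-1. You give up a functional NLRP3 inflammasome, which this assay does not require. Thaw the Casp1 knockout.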